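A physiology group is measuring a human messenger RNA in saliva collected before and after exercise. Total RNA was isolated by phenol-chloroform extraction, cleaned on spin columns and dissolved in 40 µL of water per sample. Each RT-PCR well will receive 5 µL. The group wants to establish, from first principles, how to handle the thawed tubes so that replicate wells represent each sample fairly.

Copies per well equal concentration times volume, so equal volumes give comparable inputs when the solution is uniform. Mixing provides that uniformity. It can backfire in unextracted saliva, where lifted particulates may raise Ct values, and five minutes of settling followed by sampling the supernatant is advised. That advice has uneven support across laboratories, so check it with spiked samples before using crude saliva. Here, purification has removed the particulates, leaving no such penalty. Mix each thawed tube, spin briefly, dispense 5 µL per replicate, and normalize to validated reference genes as usual.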